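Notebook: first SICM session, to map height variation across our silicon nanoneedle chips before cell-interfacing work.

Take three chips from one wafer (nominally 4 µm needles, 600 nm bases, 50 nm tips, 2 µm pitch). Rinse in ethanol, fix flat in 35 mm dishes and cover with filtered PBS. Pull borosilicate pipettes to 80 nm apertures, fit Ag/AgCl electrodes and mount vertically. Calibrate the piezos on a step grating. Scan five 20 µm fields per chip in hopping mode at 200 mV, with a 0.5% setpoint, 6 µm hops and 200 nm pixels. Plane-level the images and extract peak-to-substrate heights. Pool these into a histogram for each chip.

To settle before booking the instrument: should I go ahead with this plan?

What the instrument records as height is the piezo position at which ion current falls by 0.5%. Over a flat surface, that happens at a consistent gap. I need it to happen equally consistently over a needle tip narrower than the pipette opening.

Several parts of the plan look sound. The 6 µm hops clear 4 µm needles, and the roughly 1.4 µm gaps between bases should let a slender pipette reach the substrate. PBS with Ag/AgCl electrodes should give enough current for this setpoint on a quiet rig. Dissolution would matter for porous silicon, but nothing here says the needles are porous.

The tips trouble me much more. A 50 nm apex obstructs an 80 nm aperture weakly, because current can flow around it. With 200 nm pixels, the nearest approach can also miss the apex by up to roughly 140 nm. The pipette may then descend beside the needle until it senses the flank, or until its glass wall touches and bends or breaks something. But would it sense the flank at all? The radius grows by 275 nm over 4 µm, so the wall is only about four degrees from vertical. A surface nearly parallel to the pipette leaves the opening almost clear, and the current may not fall by 0.5% until the substrate is close. The needles could then vanish from the image, making a good chip look flat. Finer pixels would not make the walls easier to sense, and the grating's broad terraces would give no warning.

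Tilting the pipette and hopping axis toward the walls should restore a signal, but such closely spaced needles would shadow much of the floor that I need as a reference. I would not book the vertical survey. I would measure the height distributions on the three chips by calibrated, tilt-corrected SEM.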